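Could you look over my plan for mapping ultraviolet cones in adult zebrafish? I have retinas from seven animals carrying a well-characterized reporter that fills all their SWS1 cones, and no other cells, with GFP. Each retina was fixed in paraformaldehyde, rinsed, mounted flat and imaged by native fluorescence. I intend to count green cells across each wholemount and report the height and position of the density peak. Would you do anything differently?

Go ahead and count the green cells. Label counts become suspect when a retina has been through wholemount in situ hybridization, whose harsh treatments can apparently detach photoreceptors and leave false troughs. Densities are then better taken from an unhybridized eye. Your signal comes from GFP already in the cells, and the tissue was only fixed and rinsed, so that source of loss is absent and you need no second preparation.

Trace each outline, keeping track of dorsal and nasal, and lay a grid with a random start over it to give about 200 sites. Count GFP-positive cones in an unbiased frame at each site, then divide by the frame area in mm². Aim for a coefficient of error under 0.1, and tighten the grid where the cones are most crowded.

Smooth the values with a Gaussian kernel matched to the grid spacing. Read the peak's height and position from each fish's map, and report them along with their spread among your seven animals.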